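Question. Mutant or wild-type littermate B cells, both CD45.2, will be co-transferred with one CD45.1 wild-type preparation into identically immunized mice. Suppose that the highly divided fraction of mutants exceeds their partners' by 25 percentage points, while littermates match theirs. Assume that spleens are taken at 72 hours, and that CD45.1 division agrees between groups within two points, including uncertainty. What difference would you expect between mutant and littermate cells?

Model answer. An allotype effect is the familiar concern, but the littermates carry the mutants' marker and show no advantage.

The more substantial issue is that the benchmark cells compete with the cells being assessed. A benchmark depressed by the experiment exaggerates the effect measured against it. In co-transfers, a strong competitor can slow its wild-type neighbours, opening a wide gap with little change in its own division.

For that explanation to hold, CD45.1 cells must divide appreciably less beside mutants than beside littermates. Here they differ by two points at most, a small share of 25, so the reference counts as stable.

The ordinary within-mouse reading therefore stands. Expect mutants to exceed littermate cells by about 25 points, and interpret the gap as increased division of the mutant cells under these competitive conditions.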